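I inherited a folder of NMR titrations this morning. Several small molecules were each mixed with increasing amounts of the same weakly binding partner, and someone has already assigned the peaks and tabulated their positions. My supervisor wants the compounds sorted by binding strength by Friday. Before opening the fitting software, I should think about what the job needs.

These numbers come from molecules swapping quickly between free and bound states, so each peak tracks the bound fraction. Still, one peak could mislead me, especially if it barely moves or hardly curves. I'll fit every proton alone to see who disagrees. Unless big, plateauing shifts conflict and need separate entries, I'll sort by one jointly fitted Kd per compound and show the scatter. Then I'll drop each proton and flag any order that flips. Pooling may be untested for these compounds, so important conclusions will need another technique.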